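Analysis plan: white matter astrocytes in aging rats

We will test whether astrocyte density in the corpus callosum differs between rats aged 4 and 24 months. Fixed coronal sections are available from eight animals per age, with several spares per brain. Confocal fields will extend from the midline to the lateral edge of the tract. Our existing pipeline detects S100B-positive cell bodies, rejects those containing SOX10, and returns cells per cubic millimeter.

An astrocyte enters such a count only if it expresses detectable marker, so measured density is true density multiplied by the fraction labeled. In mice, S100B can miss a third or more of lateral callosal astrocytes while performing well at the midline. That pattern cannot be assumed in rats, so we will measure coverage before committing to the pipeline.

1. We will stain spares from both ages for GFAP, S100B, SOX10 and DAPI, analyzing fixed midline and lateral positions separately.
2. We will classify SOX10-negative cells as GFAP only (G), S100B only (S) or both (B).
3. We will calculate coverage as (S+B)/(G+S+B) for S100B and (G+B)/(G+S+B) for GFAP. Both are upper bounds, since astrocytes lacking both proteins remain invisible.
4. For each position, we will adopt the marker with high, similar coverage at both ages, even if it requires manual counting.

Results will be reported as marker-positive astrocytes. Because altered expression could imitate cell loss or gain, any age difference will need confirmation with locally validated ALDH1L1.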